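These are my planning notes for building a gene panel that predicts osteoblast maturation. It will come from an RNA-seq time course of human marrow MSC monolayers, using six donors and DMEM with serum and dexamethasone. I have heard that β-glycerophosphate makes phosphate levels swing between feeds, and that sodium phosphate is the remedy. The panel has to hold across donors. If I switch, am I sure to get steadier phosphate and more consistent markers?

For steadier phosphate, yes. β-Glycerophosphate must be hydrolyzed, so free phosphate drops with fresh medium and then climbs, faster in some donors and faster as cells mature. Sodium phosphate arrives already free and stays fairly level. Better agreement between donors is something I can only hope for, since their cells differ in other ways too.

The switch matters for my panel either way. Osteoblast markers move with phosphate dose, and I think it likely that some respond to the dissolved ion itself. With a fluctuating supply, I could select genes that track exposure and mistake them for maturation markers.

I'll bring a mixture of monobasic and dibasic sodium phosphate to pH 7.4 and add 3 mM to low-glucose DMEM containing 1 mM phosphate. The medium will also have 10% fetal bovine serum from one lot, 20 mM HEPES, 100 nM dexamethasone and 50 µM ascorbate-2-phosphate. Feeds will be twice weekly through day 28. Each RNA harvest gets a matching induced culture without added phosphate, so I can see which candidates depend on the supplement.

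I also want to know what mineral accompanies those profiles, and a stain can't tell me. Sister wells will get 30 minutes in 4% paraformaldehyde in Tris-buffered saline, two washes in that saline, and 48 hours in 1 M hydrochloric acid at 37 °C. I'll measure calcium and phosphate colorimetrically. A molar ratio much under 1.63 would point chiefly to precipitation, and I'd use X-ray diffraction to identify the phase.

What one lab sees does not always match another, so before sequencing I'll compare unsupplemented medium, 3 mM sodium phosphate, and both 3 and 10 mM β-glycerophosphate in two donors and cell-free wells. I'll follow phosphate around feeds and take the day-28 ratio, revising the dose for absent mineral, low ratios or cell-free deposits. Then I'll sequence the sodium phosphate cultures and their controls, keeping donor in the model.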